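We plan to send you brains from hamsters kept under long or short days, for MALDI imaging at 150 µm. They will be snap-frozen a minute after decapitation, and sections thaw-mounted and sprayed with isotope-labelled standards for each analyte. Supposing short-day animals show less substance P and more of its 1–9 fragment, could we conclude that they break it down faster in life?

Most people would ask about unequal ion suppression, but your matched standards cover that. My concern is that the substrate stays with functional enzymes after sampling, which lets conversion run on and makes any specimen look more extensively processed than it was. Mouse blood waiting on ice can trade most of its plasma arginine for ornithine, probably through arginase, and tubes are affected unequally.

Your peptidases could likewise make the fragment before freezing, and probably during mounting. If short-day tissue does so faster, groups with identical peptide levels in life would differ on the slide. You could conclude only that the prepared sections differ.

Freezing at one minute does not preserve labile neuropeptides in rats, and I suspect hamsters are similar. Start conductive heating of each fresh brain at 95 °C within a minute, finish the structure-preserving cycle, and then freeze it. Try a few alongside snap-frozen brains first. Parent signal should increase, fragment signal should decrease, and the anatomy should remain usable at 150 µm. If so, heat-stabilize both groups.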